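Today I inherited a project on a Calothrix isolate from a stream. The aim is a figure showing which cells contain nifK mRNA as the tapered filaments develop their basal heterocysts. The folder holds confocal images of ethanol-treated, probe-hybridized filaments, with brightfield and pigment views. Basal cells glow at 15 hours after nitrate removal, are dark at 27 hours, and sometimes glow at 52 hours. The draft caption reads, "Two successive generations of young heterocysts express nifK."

Approving that caption quickly could turn old heterocysts into a second generation that never existed. It assumes that a cell which has gone dark stays dark. Yet mature Anabaena heterocysts can become detectable again after a blank spell, probably because their envelopes admit probes more readily with age. Whether Calothrix does this is something I must check.

First I will hide the hybridization channel and stage the basal cells. Pigment loss alone suggests a proheterocyst, whereas pigment loss with a thick envelope indicates maturity. Only then will I reveal the signal and count positives out of all cells in each class. Thick-walled positives at 52 hours would contradict the caption, although they might be just the oldest heterocysts.

Next I will request a repeat sampled every six hours across the dark interval and beyond 52 hours. Parallel aliquots will get a ribosomal RNA probe and nifK RT-qPCR. If ribosomal labeling drops out while the message persists, poor access is the likely explanation. Until then, I will describe when signal was detected without claiming two waves.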